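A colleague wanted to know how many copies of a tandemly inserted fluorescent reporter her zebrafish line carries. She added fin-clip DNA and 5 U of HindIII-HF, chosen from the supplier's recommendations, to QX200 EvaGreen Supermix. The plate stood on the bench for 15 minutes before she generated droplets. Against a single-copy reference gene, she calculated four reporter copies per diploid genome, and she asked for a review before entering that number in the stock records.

Four may be an undercount. In this supermix, HindIII-HF can leave DNA largely uncut at room temperature, so linked reporters enter one droplet and count once. Evidence for this is limited, so she should test her own mix. She should incubate parallel reactions, each containing about 140 ng of DNA, for 15 minutes on the bench and at 37 °C. On a gel, she should compare them with uncut DNA and a digest in the enzyme's own buffer, then repeat the measurement under the condition that reproduces the digested smear, probably 37 °C.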